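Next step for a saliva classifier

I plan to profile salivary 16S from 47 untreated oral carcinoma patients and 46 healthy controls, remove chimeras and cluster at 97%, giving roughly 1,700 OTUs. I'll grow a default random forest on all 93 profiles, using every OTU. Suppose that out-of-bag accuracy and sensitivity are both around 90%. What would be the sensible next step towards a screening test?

A random forest grows each tree on a bootstrap sample and scores each person using only the trees, roughly a third, that never saw them. Having 1,700 OTUs for 93 people might suggest overfitting, but you neither selected OTUs by diagnosis nor tuned the model, so 90% is a fair internal estimate, give or take roughly six percentage points for accuracy.

The sensible next step is to freeze the pipeline, model and threshold and test them blind in an independent, prospectively recruited cohort. Include the people screening would encounter, with early cancers, premalignant or benign lesions, and tobacco or alcohol exposure. Report sensitivity, specificity and predictive values at realistic prevalence.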